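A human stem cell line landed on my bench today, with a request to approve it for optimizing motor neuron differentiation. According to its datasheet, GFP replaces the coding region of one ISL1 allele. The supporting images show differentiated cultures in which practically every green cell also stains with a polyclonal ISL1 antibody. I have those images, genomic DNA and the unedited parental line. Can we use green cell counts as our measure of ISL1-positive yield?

I should hold approval until I have sequenced the knock-in junction and checked where the stain sits. A supposed replacement can leave native codons in frame with GFP, and a couple of dozen residues can be enough for antibody binding. Every green cell would then stain, whether or not it made native ISL1. Nobody knows how common this is, so I need to check our line.

I'll amplify between the 5′ untranslated region and GFP, translate the sequence, and look for residues shared with the immunogen. In single confocal planes, parental neurons should show nuclear ISL1. Cytoplasmic staining that traces GFP only in edited cells would be a warning. I'll also try higher gain for dim nuclei.

Any fusion I find goes into ISL1-negative cells for staining, alongside plain GFP. If only the fusion stains, the supplied images cannot validate the line, and I'll recount using an antibody against a region the fusion lacks. If the reporter carries no epitopes and staining matches the parental pattern, ordinary co-staining will do.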